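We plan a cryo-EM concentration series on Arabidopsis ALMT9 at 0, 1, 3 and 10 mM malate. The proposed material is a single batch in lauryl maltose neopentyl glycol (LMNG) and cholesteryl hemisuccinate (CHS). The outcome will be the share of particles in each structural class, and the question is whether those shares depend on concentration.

In detergent, CHS succinate occupies ALMT9's malate sites even at 10 mM malate, and both ends of this range yield the same lipid-plugged classes. The batch will therefore be made without CHS from solubilization onward, using 2% dodecyl maltoside followed by 0.005% LMNG. Every dataset will undergo identical symmetry expansion and rounds of alignment-free classification, with classes scored by pore and fenestration density. At 10 mM, we expect unplugged classes holding under a third of particles. We will credit them to malate only if comparison with the CHS-free zero point supports it.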